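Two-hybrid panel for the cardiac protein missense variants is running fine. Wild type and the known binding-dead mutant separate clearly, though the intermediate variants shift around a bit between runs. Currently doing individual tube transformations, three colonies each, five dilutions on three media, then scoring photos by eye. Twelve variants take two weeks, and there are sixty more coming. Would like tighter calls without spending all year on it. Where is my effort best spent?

Put your effort into a quantitative readout in 96-well format. Your controls already separate, so the drifting intermediates probably reflect inoculum differences, colony variation and scoring by eye. I would replace the dilution spots with liquid growth curves.

Transform the variants into one haploid strain in a deep-well block, then mate them all to a single culture of the opposite mating type carrying the partner. If you lack compatible strains, transform into cells already carrying the partner plasmid. Keep three independent transformants per variant and freeze the arrays in 15 to 20% glycerol, so repeats need no new transformations.

First spend a week piloting wild type, the dead mutant and three intermediates. Assuming a HIS3 reporter, try 0, 1, 2.5, 5 and 10 mM 3-AT and keep the concentration that best spreads the intermediates. Wash overnight cultures, start at an OD600 of about 0.05 in that medium and in double dropout, and read for 48 hours at 30 °C with shaking. Fill the edge wells with blank medium to limit evaporation.

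Divide the area under the selective curve by that under the double-dropout curve, then scale to the dead mutant and wild type on the same plate. Run everything on two days with shuffled positions. That comes to roughly fifteen plates, so incubate them in parallel and take a few readings daily if reader time is tight. Without a reader, spot one OD-matched dilution on the same two media and measure scans in ImageJ at a fixed time.

Use your twelve finished variants to set cutoffs for normal, reduced and lost binding, and repeat only those whose uncertainty straddles a boundary. Blot the reduced and lost ones, because missense changes often lower protein abundance, which looks just like weaker binding. With constructs in hand, six to eight weeks is realistic for all sixty.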